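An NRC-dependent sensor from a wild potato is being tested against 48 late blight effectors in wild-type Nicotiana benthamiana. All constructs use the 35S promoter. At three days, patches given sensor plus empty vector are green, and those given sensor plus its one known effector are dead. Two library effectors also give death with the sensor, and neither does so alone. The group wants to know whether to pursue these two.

**1. When would wild-type leaves give misleading answers in such a screen?**

They mislead when a transferred sensor activates the plant's own NRC helpers without an effector, so that every patch containing it dies. A weaker promoter may not stop this. The remedy then is to use nrc2/3/4 plants and supply a working donor-species NRC that stays quiet with the sensor.

**2. Is that happening here?**

It is not, because the sensor with empty vector leaves the tissue green. Death with the known effector also shows that the sensor is functional in these leaves. The resident helpers are doing just what the assay needs, so replacing them would add work without making the result clearer.

**3. What should the group conclude and do next?**

Both effectors are good candidates for recognition. The group should carry on in wild type, repeat the infiltrations on independent plants, and check that neither effector kills with an unrelated sensor. Any claim of resistance needs infection tests on stable transformants, since a response to overexpressed effectors does not guarantee protection.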